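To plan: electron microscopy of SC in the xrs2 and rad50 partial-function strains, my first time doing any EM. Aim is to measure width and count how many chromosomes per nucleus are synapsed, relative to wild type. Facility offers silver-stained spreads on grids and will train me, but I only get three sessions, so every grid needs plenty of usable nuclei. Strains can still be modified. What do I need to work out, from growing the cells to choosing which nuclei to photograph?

I would keep all three strains NDT80 for the counts and fill the grids by harvesting at peak prophase. Deleting NDT80 would accumulate pachytene nuclei, but a long arrest can let weak DSB mutants catch up on synapsis, probably by making more breaks. Alleles respond unequally, so arresting every strain won't cancel the bias. Whether a brief arrest affects these alleles is uncertain, and I'd check by Zip1 staining with and without it. If SC is too scarce for width measurements, separate ndt80Δ samples can supply those.

Assuming SK1, I'll go from fresh colonies through YPD and about 14 hours in YPA into well-aerated 1% potassium acetate at OD600 near 2, holding 30°C throughout. An hourly Red1 and Zip1 pilot from 3 to 7 hours, extended for delayed mutants, will show when prophase nuclei and SC peak in each strain. Other backgrounds will be slower.

Spreading is the part to rehearse beforehand. I'll spheroplast with Zymolyase in 1 M sorbitol until about 90% of cells lyse in water, then spread with Lipsol and 3 to 4% paraformaldehyde containing 3.4% sucrose. I need to ask whether the facility spreads on plastic-coated slides and floats the film off after silver staining, which would let me place grids over good areas under the light microscope. Open 50 to 75 mesh grids hide fewer nuclei. Every batch gets a sister slide, and only well-spread batches rich in Red1-positive nuclei go forward. Scoring SC in at least 100 of those nuclei, at the peak and neighbouring times, will back up the EM counts.

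Session one is for training and checking the stain on wild type, session two for all strains, and session three for an independent replicate. With coded grids, I'll scan systematically and photograph every intact, well-spread prophase nucleus, recognized by axial elements or duplicated but unseparated spindle pole bodies, regardless of how much SC it has. I'll aim for 20 to 30 per strain and replicate, preparing extra grids if they are sparse.

Each needs an overview at roughly 5,000× and calibrated close-ups at 20,000× or more. I'll measure lateral element spacing centre to centre, expecting about 100 nm, and average per nucleus. I'll score the 16 bivalents as fully, partly or not synapsed, record polycomplexes separately, and remember that the nucleolus interrupts chromosome XII, making it easy to count twice.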